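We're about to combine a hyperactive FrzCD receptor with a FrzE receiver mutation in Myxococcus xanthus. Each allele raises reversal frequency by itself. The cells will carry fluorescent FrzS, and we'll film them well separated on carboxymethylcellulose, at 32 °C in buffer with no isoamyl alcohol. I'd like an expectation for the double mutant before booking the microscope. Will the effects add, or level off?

Contacts between cells can muddy reversal counts, but yours will be too far apart for that to matter.

The important thing is that one change pushes the pathway while the other takes away what holds it back. Even if their effects on signaling add, their effects on switching may not, because a system that alternates between two states can have a working range beyond which it stalls.

Your receptor supplies the push, much as a large dose of alcohol would, and the receiver mutation leaves it unopposed. The resulting low count could easily persuade you that the construct was faulty or the kinase dead.

Expect far fewer reversals than with the hyperactive receptor alone. Losing receiver inhibition raises the rate when input is weak but strongly lowers it when input is strong. Too much signal is the probable reason, although the molecular mechanism is unresolved.

Film both single mutants, wild type and a kinase null alongside, every 15 seconds for at least 10 minutes per cell. Accept only reversals with a FrzS pole switch, since stick-slip movements would inflate a low rate. Also build the double mutant without the amplifier FrzZ. If over-signaling is responsible, that weaker pathway should reverse more often, whereas a shortage of signal predicts no recovery.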